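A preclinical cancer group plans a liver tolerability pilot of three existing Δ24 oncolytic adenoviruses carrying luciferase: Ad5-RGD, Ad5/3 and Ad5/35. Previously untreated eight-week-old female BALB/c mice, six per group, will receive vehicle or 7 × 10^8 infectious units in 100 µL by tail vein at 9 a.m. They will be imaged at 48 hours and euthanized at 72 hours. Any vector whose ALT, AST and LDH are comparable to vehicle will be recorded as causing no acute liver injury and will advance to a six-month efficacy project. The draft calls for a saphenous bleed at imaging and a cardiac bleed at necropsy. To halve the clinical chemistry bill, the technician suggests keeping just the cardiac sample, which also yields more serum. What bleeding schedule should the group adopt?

The cardiac sample provides ample serum and is well timed for injury caused by viral gene expression in hepatocytes, which typically develops over days. Human adenoviruses replicate poorly in mice, but E1A expression can still damage the liver. Substantial injury of that kind at 48 hours should remain visible at 72, so the bleed at imaging adds little. Luciferase cannot replace chemistry, since it reports transduction, and prior immunity is no concern in untreated animals.

The virions reach the liver long before either sample, however. Within minutes of a tail vein bolus, Kupffer cells capture much of the dose. They can die rapidly as a result, and the accompanying cytokine and neutrophil response can injure hepatocytes over the following hours, though findings on this early injury are mixed across laboratories. This requires no replication and depends on physical particles, whose number may differ among vectors matched by infectious units. LDH and AST clear quickly in mice, and a modest ALT rise could also fade within two days. An early episode is not certain at this dose, but both drafted samples could miss one, and the vector would then be recorded as causing no acute liver injury.

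A survival bleed is therefore worth paying for if it is moved to the day of dosing. Handling and haemolysis can raise AST and LDH, but identically bled vehicle mice provide the comparison, and ALT helps distinguish hepatocyte damage. A small saphenous sample is well tolerated, and morning injection puts it within working hours.

The group should drop the 48-hour bleed, take a saphenous sample from every group at about six hours, around 3 p.m., and keep the cardiac sample at 72 hours. A vector should be cleared only if both are comparable to vehicle. Confidence is high that this tests acute injury better for the original cost, and moderate that six hours is the best early time.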